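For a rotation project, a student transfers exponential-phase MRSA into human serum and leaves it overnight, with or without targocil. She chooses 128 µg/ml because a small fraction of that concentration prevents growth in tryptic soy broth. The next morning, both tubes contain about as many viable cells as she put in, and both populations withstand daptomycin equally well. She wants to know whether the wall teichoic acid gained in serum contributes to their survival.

**Question 1. Which detail would catch a specialist's eye?**

The dose was chosen on growing cells, but even her untreated cells are not multiplying. Counts therefore cannot reveal whether targocil worked. In serum, this export inhibitor can leave D-alanylated teichoic acid above broth levels at 128 µg/ml, so equal survival is inconclusive.

**Question 2. What should she run instead?**

She should target the first enzyme, TarO, using separate overnight treatments with tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), checked for lethality. Broth and serum-only controls are needed, with one serum batch. Using extracts from equal cell numbers, she measures polymer on alcian blue-stained native gels and D-alanine enzymatically. Both should give (inhibitor − broth)/(serum − broth) near zero, or the treatment needs changing. Evidence across strains is lacking, so she cannot skip this.

**Question 3. When can she interpret survival?**

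She can do so once the block is verified and every group is challenged in serum. The two inhibitors should agree, and she should measure peptidoglycan, which tunicamycin can also reduce.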